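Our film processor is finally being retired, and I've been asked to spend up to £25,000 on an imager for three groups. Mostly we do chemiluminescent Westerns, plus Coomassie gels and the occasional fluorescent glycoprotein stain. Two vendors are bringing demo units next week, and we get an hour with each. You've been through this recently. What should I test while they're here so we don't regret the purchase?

Test faint-band sensitivity on your own blots, since that's where you could miss film. Prepare matching twofold dilution blots for each vendor and for film, adding fresh substrate just before imaging.

- Compare 10-second, one-minute and five-minute exposures for faintest band, linearity and saturation warnings, noting the binning.
- Image your largest Coomassie gel to check coverage and even illumination.
- Bring your glycoprotein stain on a gel, since excitation matters (Pro-Q Emerald 300 needs UV).
- Have a novice acquire, quantify and export a 16-bit TIFF unaided.

Keep the raw files, and get written quotes covering the demonstrated trays and filters, software for all three groups, VAT and five years' servicing. If sensitivity is similar, choose on usability and support.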